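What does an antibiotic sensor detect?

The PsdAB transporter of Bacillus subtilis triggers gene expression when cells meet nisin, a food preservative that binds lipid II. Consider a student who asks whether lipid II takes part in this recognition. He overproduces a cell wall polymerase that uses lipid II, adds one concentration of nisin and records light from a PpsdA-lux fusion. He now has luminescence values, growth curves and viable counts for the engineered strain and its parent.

These data cannot settle the matter. Overproducing an enzyme that consumes a target can cut reporter output by half nonspecifically, even when cells grow and survive normally. The informative quantity is the half-maximal dose, EC50. Because complex formation at low occupancy scales with drug times target, doubling the target should roughly halve EC50.

The student should add a mutation expected to accumulate lipid II, as accumulation can be more telling than depletion, and complement it. He then measures early, steady luminescence per OD across subinhibitory doses, including zero. Having compared raw plateaus, he scales each curve between its own limits and fits y = 100/(1 + (EC50/dose)^h), with h as the slope. An extra sum-of-squares F test compares shared and separate EC50 fits.

A shift counts when curve shape is preserved and responses through other targets, such as BceAB's response to bacitracin, are unchanged. A lowered plateau alone is inconclusive.

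Success with this design varies between laboratories, and lipid II in particular can resist manipulation. Check that the pool changed before interpreting an unmoved EC50.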